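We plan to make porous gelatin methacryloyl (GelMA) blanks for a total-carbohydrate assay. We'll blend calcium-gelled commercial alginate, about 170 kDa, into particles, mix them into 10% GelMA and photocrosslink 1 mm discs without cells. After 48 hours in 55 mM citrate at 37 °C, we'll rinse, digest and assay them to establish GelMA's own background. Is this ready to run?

One step relies on washing something out of a solid that remains in one piece. Whatever is enclosed tends to be recovered incompletely, because it has to find a way out. Microbiologists see this when briefly ground kidney stones culture negative, probably with the organisms still shut inside the larger bits.

Your enclosure is crosslinked GelMA, which probably hinders long alginate chains even once they are free of calcium. Digestion would then release that polysaccharide into your assay. The background would read high, and subtracting it from template-free samples could hide real carbohydrate.

I'd run a pilot first. Dissolving the particles doesn't ensure their removal: your grade can linger for two days, while alginate of about 16 kDa can leave 1 mm discs in that period. Stir a covered 20 mg/mL solution at 80 °C for three days, dialyze with 3.5 kDa tubing and freeze-dry. Reports from other labs conflict, so make fluorescein-labeled discs from both treated and untreated alginate. Image the centers before and after your leach, and leach longer if signal remains. Imaging can miss traces, so also assay solid GelMA alongside the blanks.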